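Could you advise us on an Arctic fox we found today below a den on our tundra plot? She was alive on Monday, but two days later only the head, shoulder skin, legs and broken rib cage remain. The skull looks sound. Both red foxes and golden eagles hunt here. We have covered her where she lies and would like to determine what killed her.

Before moving her, open her jaws and search back to the throat. She may have bitten an eagle, and those feathers can outlast wounds lost to feeding. Photograph any, bag them dry and get them identified. Then turn back the nape and shoulder skin. Talon holes that bled indicate an eagle, however sound the skull. Eagle feathers in her mouth mean a probable kill unless something implicates another predator, while finding none settles nothing. Do not blame red foxes for the ribs, which eagles also sever. These signs are little tested, so check for tracks too.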